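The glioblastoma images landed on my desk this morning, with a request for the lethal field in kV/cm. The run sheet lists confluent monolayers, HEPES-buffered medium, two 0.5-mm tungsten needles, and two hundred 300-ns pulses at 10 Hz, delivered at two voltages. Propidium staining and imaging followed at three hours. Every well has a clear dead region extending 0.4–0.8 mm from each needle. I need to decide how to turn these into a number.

Can I trust a plain field simulation for matching thin needles? That becomes doubtful when lethal pulses last around 100 µs or more, because gas can coat the cathode and divert the current. I would then need a wider cathode and new exposures. These pulses lasted 300 ns, well within the range of 10 µs or less where such needles serve. The three-hour stain also falls after resealing and before overnight repopulation could shrink the lesions. I can analyze the images as they are.

I will simulate the needles, well, and liquid depth at 1 V and extract the field 5 µm above the bottom. In each image, I will locate the border by going outward from the anode center, perpendicular to the line between the needles. The field per volt there, multiplied by the applied voltage, is the threshold.

Labs have not all had the same results with this approach, so I will check that both voltages give matching values. Then I will report a monolayer threshold for this exact train.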